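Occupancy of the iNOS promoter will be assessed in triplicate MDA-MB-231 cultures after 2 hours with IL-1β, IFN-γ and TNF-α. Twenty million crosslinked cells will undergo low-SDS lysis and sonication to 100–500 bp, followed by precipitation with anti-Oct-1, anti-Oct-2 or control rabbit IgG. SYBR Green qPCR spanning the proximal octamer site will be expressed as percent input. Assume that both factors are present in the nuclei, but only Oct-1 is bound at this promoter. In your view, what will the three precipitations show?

Crosslinking will fix Oct-1 to the promoter, and fragments of 100–500 bp are short enough to place that signal near the octamer. Oct-2 recognizes the same motif, but its presence in the nucleus will not enrich DNA it is not bound to.

Beads and antibodies do retain some chromatin regardless of sequence, and qPCR is sensitive enough to detect it in all three samples. Could that pass for binding? The same chromatin, beads and washes are used throughout, so the IgG precipitation measures this background. To mislead, one antibody would have to be several times stickier than the control, and nothing here suggests that. Triplicate cultures will show how much the baseline varies.

Anti-Oct-1 should therefore recover clearly more promoter DNA than IgG. As a rough guide, expect a few tenths of a percent of input against a few hundredths, depending on antibody efficiency. Anti-Oct-2 should sit at about the IgG level, giving the pattern expected for occupancy by Oct-1 alone.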